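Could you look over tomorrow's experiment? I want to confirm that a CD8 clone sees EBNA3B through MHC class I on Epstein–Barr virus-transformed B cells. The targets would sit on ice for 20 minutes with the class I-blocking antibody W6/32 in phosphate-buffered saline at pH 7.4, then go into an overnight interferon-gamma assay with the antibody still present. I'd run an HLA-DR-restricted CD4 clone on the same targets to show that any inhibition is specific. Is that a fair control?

A hasty verdict would throw out a good control because the incubation resembles an acid strip. When these B cell lines spend 20 minutes on ice at pH 3.1, they lose T cell-detectable epitopes from class II as well as class I, so a CD4 clone cannot serve as the unaffected comparison. Your cells stay at pH 7.4. They never meet acid, and W6/32 binds class I while leaving HLA-DR available.

Run the ordinary blocking experiment. Divide the targets among W6/32, an isotype-matched antibody at the same concentration, and no antibody. Add each clone to its own wells, with 100,000 targets and 2,000 T cells per well, and measure interferon-gamma after 18 hours. Include antigen-negative targets for background and keep the responses below saturation.

For each clone, subtract background and divide the W6/32 response by the isotype response. A fall in the CD8 response with a preserved CD4 response supports class I restriction. Keep the CD4 control and go ahead tomorrow as planned.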